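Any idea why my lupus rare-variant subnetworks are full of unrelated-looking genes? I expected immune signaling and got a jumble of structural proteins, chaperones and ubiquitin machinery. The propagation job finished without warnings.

My best bet is hub bias. Chaperones and ubiquitin proteins interact with so many partners that propagated scores collect on them, especially when the input signal is weak. The structural proteins may reflect gene length as well. Neither problem triggers a warning.

The quickest check is to shuffle case and control labels and rerun the gene tests and propagation 20 or so times. If the same genes keep returning, the pipeline is producing them. Then work through these causes in order:

1. Hubs are absorbing the signal. The odd genes will have weak input scores but many connections. Rank each gene against at least 1,000 degree-matched permutations, or use Hierarchical HotNet. For a random walk, try a restart probability of 0.5 to 0.7 to keep the signal local.

2. The input favors long genes. Look for TTN, NEB, OBSCN or mucins near the top before propagation. Replace variant counts with case-control burden or SKAT-O p-values, using damaging variants below about 1% frequency.

3. The input list is too long. Check this first if you used HotNet2, which mostly picks connected genes from those you supply, so even 50 or 100 can yield mainly noise when the tests are underpowered. As a starting point, keep network genes with a false discovery rate below 0.5, or the top 20 if fewer pass. Score them by negative log p-value, set the rest to zero, and see which persist across all four edge thresholds.

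4. Ancestry or batch differences are creating false seeds. An inflated QQ plot, particularly for synonymous variants, points here. Add principal components and restrict to sites well covered in both groups.

5. The network is too permissive. If the jumble changes with the network, use high-confidence edges, such as STRING scores of at least 700 without text mining, and keep genes expressed in immune cells. Also confirm that your top genes survived identifier mapping.

Don't delete the ubiquitin genes wholesale. TNFAIP3, TNIP1 and UBE2L3 are established lupus genes that regulate NF-kB through ubiquitin signaling, so a module built around them could be the immune result you expected.

If nothing survives correction, the cohort is probably underpowered for network discovery. Fall back on burden tests of a few prespecified sets, such as complement, type I interferon, and nucleic acid sensing and clearance.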